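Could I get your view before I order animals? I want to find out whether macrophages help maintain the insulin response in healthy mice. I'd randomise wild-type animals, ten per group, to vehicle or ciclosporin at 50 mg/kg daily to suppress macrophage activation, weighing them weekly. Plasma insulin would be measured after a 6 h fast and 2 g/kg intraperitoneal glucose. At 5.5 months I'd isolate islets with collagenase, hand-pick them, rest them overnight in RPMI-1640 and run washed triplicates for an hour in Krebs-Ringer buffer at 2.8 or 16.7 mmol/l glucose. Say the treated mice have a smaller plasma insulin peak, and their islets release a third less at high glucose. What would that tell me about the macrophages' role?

Attributing the deficit to macrophages requires that ciclosporin affect insulin secretion mainly through them. Ciclosporin, however, inhibits calcineurin, and its main immune action is on T cells. It neither removes macrophages nor suppresses them selectively.

More seriously, beta cells themselves use calcineurin and NFAT signalling to maintain insulin transcription, secretory machinery, proliferation and survival. Impaired insulin secretion is an established adverse effect of ciclosporin. To account for the proposed result, this direct action would need to reduce stimulated release by only a third. At 50 mg/kg daily for 5.5 months, a high and prolonged exposure, it could readily explain the entire deficit, along with the smaller plasma peak. Vehicle controls and stable body weights would not distinguish this route from a macrophage effect.

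The overnight rest and washes might seem to protect the islet experiment, since they remove circulating influences and some drug. However, ciclosporin is lipophilic and binds intracellular cyclophilin, and even complete washout would not reliably reverse months of altered gene expression and depleted insulin stores. A persistent defect would therefore not implicate macrophages. Normalising to insulin content could help separate reduced stores from impaired release, but would not identify the cell on which the drug acted.

The result would show that chronic ciclosporin impairs insulin secretion, most probably by acting directly on beta cells, and would say essentially nothing about the macrophages' role. The intervention should be changed before animals are ordered. A better design would use a CSF1R-blocking antibody against an isotype control, confirm depletion of islet macrophages, and check that the antibody does not alter secretion from macrophage-free islet cells. Agreement with an independent genetic depletion, or rescue by adding macrophages back to islets, would then support a maintenance role.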